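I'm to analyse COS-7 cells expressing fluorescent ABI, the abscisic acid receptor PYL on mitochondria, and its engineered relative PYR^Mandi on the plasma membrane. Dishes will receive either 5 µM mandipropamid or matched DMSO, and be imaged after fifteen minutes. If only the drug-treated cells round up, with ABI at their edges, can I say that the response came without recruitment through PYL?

Solvent is the obvious worry, but the DMSO is matched. More interesting is that I'm counting on one of two related receptors staying idle, and a disabled response can linger. Bacteria deprived of a supply enzyme for colicin N's sugar receptor still respond to that antibacterial protein, possibly through leftover sugar.

That trap needs a former response to linger from. PYR^Mandi has one: 5 µM of the abscisic acid ester ABA-AM activates it weakly, which is why such experiments use about 200 nM. But I'm adding only mandipropamid, which was never PYL's ligand and doesn't detectably activate it at 5 µM. I'll keep the dose, score rounding against DMSO, and conclude that it occurred without detectable PYL recruitment.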